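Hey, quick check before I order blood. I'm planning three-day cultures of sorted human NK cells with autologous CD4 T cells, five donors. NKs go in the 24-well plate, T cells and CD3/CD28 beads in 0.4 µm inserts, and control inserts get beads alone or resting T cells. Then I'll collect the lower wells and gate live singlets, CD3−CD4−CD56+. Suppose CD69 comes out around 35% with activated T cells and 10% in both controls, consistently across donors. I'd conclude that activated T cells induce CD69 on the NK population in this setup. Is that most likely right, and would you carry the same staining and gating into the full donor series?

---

The first thing I'd ask is whether the CD69-positive cells could be anything other than NK cells. Activated T cells would be the obvious contaminant, but a 0.4 µm membrane retains both them and the beads, and your gate excludes T cells anyway. Any carried over from the NK sort would have no contact with beads, and would be far too few to explain a 25-point rise.

Could the gate lose NK cells as they respond? Cytokine stimulation generally maintains or raises CD56, so they should stay in view. Some activated human NK cells can express CD4, but I'd expect only a small minority at three days, and excluding them would tend to understate your effect. CD16 shedding doesn't matter because you aren't gating on it.

Then there is survival. NK cells without cytokine support fare worse over three days, so the controls may contain fewer live cells. For selective death alone to turn 10% into 35%, though, the stimulated wells would have to lose about four fifths of their CD69-negative cells, in the very condition that should support them best. Preferential survival or growth of existing positive cells could contribute, but NK proliferation is modest this early, and induction is much the simpler explanation.

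The biology fits too. Bead-stimulated CD4 cells secrete IL-2, which crosses the membrane and raises CD69 on NK cells, and continued stimulation should keep it detectable on day three. Your controls cover both the beads and the mere presence of T cells, and your wording doesn't claim a particular mediator or increased killing.

So yes, with that result I'd be confident that activated T cells induce CD69 on the NK population in this setup. Order the blood and carry the same staining and gating through all five donors.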